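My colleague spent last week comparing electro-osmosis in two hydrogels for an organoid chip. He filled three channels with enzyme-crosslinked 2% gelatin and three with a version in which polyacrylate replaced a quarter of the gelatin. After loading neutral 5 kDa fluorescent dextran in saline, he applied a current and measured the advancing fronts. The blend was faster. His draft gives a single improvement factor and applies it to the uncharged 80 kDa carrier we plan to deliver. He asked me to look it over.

The draft's weak point is the jump from 5 to 80 kDa. It assumes that both molecules follow the fluid, or that both gels hinder them in the same proportion. Matching total polymer guarantees neither. With recipes like these, a large dextran may have only half a small one's mobility in gelatin, yet about one and a half times its mobility in the blend. His factor could be roughly a third of the one we need. Sieving in gelatin and exclusion from slow, narrow pores in the blend are possible explanations, though neither is proven.

I recommend repeating the work as follows.

1. Put a size series through each gel, such as neutral 5, 20 and 70 kDa dextrans, with the largest representing the carrier. Keep at least three channels per gel.
2. Replace saline with the organoid medium, because the medium also affects mobility.
3. Determine each gel's resistance R, then its field E = IR/L from the current and channel length. Repeat the reading in long runs, where an increase may mean that polyacrylate is escaping.
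4. Follow every powered run with an equally long unpowered one to estimate diffusion, and compute μ = (v_on − v_off)/E.
5. Graph mobility against size, accepting upward or downward trends, and give an improvement factor at every size.
6. Divide large-tracer by small-tracer mobility to get S for each gel. The large-tracer factor equals the small-tracer factor multiplied by S_blend/S_plain. One factor is defensible only when the two S values match within error.

Should the large dextran lead in the blend, he should test it for residual charge while recognizing that the lead may be real. Wherever size matters, the draft should describe tracer transport rather than fluid speed. The evidence for opposite trends is slim and other laboratories' experience is mixed, so his own size series must settle the matter.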